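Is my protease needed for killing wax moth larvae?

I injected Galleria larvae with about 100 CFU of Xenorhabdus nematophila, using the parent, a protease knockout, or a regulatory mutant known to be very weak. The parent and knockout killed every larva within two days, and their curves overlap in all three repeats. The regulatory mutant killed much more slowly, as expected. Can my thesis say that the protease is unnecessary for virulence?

So far you can only say that no difference was detected at 100 CFU. With a bacterium this lethal, even a few dozen cells can saturate the assay, probably because a slightly weakened strain still overruns the larva. Your regulatory mutant shows that you can see a severe defect, but says nothing about a mild one. Repeats at the same dose share the same blind spot.

Dilute the parent in threefold steps until a few larvae survive. Then run all strains together at the dose killing about 90–95% and at three times that dose. Keep scoring for several days beyond your present window, since deaths will come later. At each dose, compare mutant with parent by log-rank test, and report timing and final survival.

Plate every inoculum, because a slight underdose can imitate attenuation. Also check the fraction receiving no cells, exp(−mean CFU), which reaches 5% at 3 CFU.

A defect appearing only at the lower dose suggests a modest contribution. This advice rests on limited work in flies, so let your own titration set the doses.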